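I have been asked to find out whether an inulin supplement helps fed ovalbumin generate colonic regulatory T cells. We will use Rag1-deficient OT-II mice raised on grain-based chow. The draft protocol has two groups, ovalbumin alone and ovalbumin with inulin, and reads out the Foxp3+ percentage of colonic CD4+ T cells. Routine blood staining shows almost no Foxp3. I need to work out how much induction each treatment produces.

First I need colons from mice that never received ovalbumin, both with and without inulin. Blood cannot supply that baseline. In another Rag-deficient line, DO11.10, unexposed animals can exceed wild-type Treg percentages in the intestine while having essentially none in the thymus and few in the spleen. Food or microbial cross-reactivity is the suspected cause. Reports vary between labs, and OT-II may have no such background, so I have to look.

Since that background depends partly on diet, I will also compare chow with purified casein feed from before weaning, then run all four groups on one base diet. Each ovalbumin effect will be the difference from its own unexposed control, in both cell number and percentage.

If the controls contain Tregs, I will verify the transgenic receptor and examine the thymus itself. Helios, Neuropilin-1 and Treg-specific demethylation could misleadingly suggest thymic origin.

Calling any increase new conversion will require transferring sorted naive Foxp3-negative cells into congenic hosts. Calling it tolerance will require an antigen challenge.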